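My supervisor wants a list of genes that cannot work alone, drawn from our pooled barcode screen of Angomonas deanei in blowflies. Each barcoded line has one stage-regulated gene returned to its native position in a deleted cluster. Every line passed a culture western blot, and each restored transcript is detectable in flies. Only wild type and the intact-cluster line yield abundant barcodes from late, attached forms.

I can only list constructs that failed to rescue. With regulation acting mainly after transcription, any of these lines could make protein in culture yet only RNA in flies. Barcodes would look the same either way. I will infect each line separately and immunostain gut cells beside wild-type, deletion and intact-cluster controls, matching stages by morphology. A gene earns "insufficient" only if its protein's timing, location and level match the intact-cluster line. Missing protein leaves it unresolved, and where the expressing stage never develops, that absence might explain the arrest or merely reflect it.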